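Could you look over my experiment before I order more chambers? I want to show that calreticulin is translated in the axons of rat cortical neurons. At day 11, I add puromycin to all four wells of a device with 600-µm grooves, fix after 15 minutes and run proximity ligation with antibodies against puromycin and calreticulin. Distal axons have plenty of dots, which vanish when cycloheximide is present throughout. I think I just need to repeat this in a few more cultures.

Change where the puromycin goes before repeating it. Labelling cell bodies alone can put dots in axons beyond even 750-µm grooves within 15 minutes. Your grooves demand only about 0.7 µm/s, which fast transport can manage. Cycloheximide everywhere silences both possible sources, so it cannot tell them apart.

Split each independent culture three ways, always keeping less medium on the treated side, matching pulse lengths and fixing at once.

1. Pulse only the axons (A). Photograph the cell bodies too, since signal there means isolation failed.
2. Pulse only the cell bodies (S). They should light up, and axonal dots above background reveal crossover.
3. Pretreat the axons with cycloheximide, then pulse them (B).

Count dots per tubulin-positive area at matched distances from the grooves. Your claim is supported if A exceeds B with dark cell bodies, and strengthened if A also exceeds S. Evidence for crossover rests on a single membrane protein, so gauge yours with (S − B)/(A − B). Finally, confirm that about 24 hours of calreticulin siRNA, applied only to axons, reduces the dots.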